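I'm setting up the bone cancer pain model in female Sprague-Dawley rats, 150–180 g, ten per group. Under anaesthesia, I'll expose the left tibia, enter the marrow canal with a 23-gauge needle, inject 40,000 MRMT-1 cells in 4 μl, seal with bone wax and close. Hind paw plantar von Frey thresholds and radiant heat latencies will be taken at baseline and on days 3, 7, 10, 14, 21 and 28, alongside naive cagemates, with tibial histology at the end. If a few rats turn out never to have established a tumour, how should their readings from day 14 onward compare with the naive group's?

Let's ask what a rat without a tumour has been through that a naive rat hasn't: anaesthesia, an incision, a small hole in the tibia, bone wax and an inoculum that failed to grow. Sustained hypersensitivity in this model comes from tumour growth, bone destruction and the resulting sensitisation of nerves and spinal cord. Without a tumour, we lose that continuing drive.

Could the surgery itself leave lasting hypersensitivity? We might well see lower thresholds on day 3, perhaps on day 7. But a 23-gauge hole and 4 μl make a small injury, and we're testing the plantar paw, away from the wound. For a clear deficit to persist beyond two weeks, we'd probably need a complication such as fracture, infection or knee damage. Inflammation from clearing 40,000 cells should likewise have subsided by then.

We should also consider whether an apparent failure hides a small tumour, or one that grew and regressed. A lesion large enough to cause sustained pain would usually leave tumour or bone remodelling beyond the needle track, so sections along the length of the tibia should make this a minor concern. We need to define failure by that histology, since defining it by normal behaviour would make the comparison circular.

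So from day 14 onward, we expect rats that never established a tumour to have von Frey thresholds and heat latencies about the same as the naive group's, with no consistent left-right difference or progressive decline. We compare them on matching days, because growth and habituation can shift everyone from baseline. Tumour-bearing rats should meanwhile show falling mechanical thresholds on the left and, less reliably, shorter heat latencies. With only a few failures, we should expect individual readings scattered through the naive range.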